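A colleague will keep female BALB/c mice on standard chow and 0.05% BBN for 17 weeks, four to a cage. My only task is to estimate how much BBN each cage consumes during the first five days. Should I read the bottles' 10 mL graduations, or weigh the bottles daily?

Best answer: With a host that departs from a model's usual course, ask whether unexpected disease could distort your measurement. Most BALB/c females on this regimen develop renal pelvic or ureteral carcinoma, the likeliest cause of their weight loss and early deaths. Anyone counting survivors or examining only bladders could be misled.

Your colleague's mice may well get those tumors, but your measurement ends on day five. Where cancer grows weeks later cannot change what they have already drunk.

Choose on precision, then, and weigh the bottles, because the graduations are too coarse. Subtract the loss from a matching bottle on an empty cage, and count each gram drunk as about 0.5 mg of BBN.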